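Why should adding something useful ever reduce output? Enzymes can be tethered to fat droplets in yeast to improve a pathway, but tethering several may give less product than tethering only the best. They probably crowd one another off a surface that has room for only so much protein.

Similarly, a second substrate supplied outside cells ought to accelerate drug export by the transporter OCT1, yet can retard it, possibly by collecting inside and obstructing the exit route. Each addition seems to claim space that something else was using.

**Worked case.**

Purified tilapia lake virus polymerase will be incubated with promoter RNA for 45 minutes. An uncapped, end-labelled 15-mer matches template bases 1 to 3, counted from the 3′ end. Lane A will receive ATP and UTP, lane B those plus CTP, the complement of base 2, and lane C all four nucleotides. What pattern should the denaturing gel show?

Ingredients accumulate across the lanes while the binding site stays the same, so a weak binder may lose access. The site corresponding to droplet surface or transporter face is +1, where incoming nucleotides bind. Structures place base 2 there and base 3 in a separate pocket, leaving this primer poorly seated. CTP is its probable competitor. Instead of a rising staircase, expect a weak product in A and none detectable in B or C, which could be misread as bad CTP.

A primer that pairs beyond +1 is therefore not validated by a partial mix, and unprimed RNA need not appear when it fails. Design the overlap from the template's position instead of duplex stability. Keep the rest of the primer constant, reduce the overlap to two, and repeat all three lanes. Products should now persist and lengthen.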